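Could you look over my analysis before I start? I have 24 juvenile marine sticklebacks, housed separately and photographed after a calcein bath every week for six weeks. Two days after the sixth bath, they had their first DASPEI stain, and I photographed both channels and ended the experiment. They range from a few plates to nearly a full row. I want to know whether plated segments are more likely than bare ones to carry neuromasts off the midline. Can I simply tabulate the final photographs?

Yes, you can. The concern in a weekly staining series is that sticklebacks given DASPEI repeatedly may label unreliably, so that existing neuromasts are scored as absent. Your fish met DASPEI only at the last session. The dye you repeated was calcein, which can be used weekly for about two months and combined with DASPEI. You need no additional cohort.

Score every segment as plated or bare, counting even a calcified sliver as a plate. Then classify its neuromasts as absent, on the midline only, or off the midline. Take the midline from the plate ridge or neighbouring neuromasts, because it lies above the horizontal myoseptum near the pectoral fin. For each fish, compare the fractions of plated and bare segments with off-midline neuromasts, and summarise those differences across fish. Report an association, since this cannot establish cause.

Evidence for the restaining problem is thin and differs between labs. If you later want weekly neuromast images, check restained fish against first-time, stage-matched siblings over the whole schedule. Your present analysis can go ahead.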